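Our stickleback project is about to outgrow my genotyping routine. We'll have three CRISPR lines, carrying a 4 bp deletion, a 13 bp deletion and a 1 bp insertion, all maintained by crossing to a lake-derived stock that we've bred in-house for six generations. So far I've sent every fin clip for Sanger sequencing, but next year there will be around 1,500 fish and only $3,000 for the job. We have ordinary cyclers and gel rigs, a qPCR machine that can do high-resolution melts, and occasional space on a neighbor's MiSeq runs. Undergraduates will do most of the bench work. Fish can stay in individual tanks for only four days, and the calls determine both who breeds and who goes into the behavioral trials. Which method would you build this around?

I'd build it around allele-specific fluorescent genotyping, such as KASP or PACE, read on your qPCR machine. It handles all three known alleles, including the 1 bp insertion, and gives same-day calls that undergraduates can easily score. Expect roughly $1 per fish plus assay setup, but get a quote and check your dye channels.

- First sequence around each site in 15 to 20 stock fish, including current breeders. Lake-derived fish will still carry variants, and one under a primer can make a het look homozygous.
- Validate each assay blind on about 30 Sanger-typed fish covering all genotypes.
- Clip into plates matching your tank layout, extract by HotSHOT, and run 5 to 10 µl reactions with all three genotypes and two blanks per plate.
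- Call by day two, leaving day three for repeats.
- Reserve about $800 for Sanger checks of breeders, ambiguous calls and some trial fish, using primers outside the assay. If good DNA keeps failing at one site, or calls still contradict the pedigree, check the parents' copy number by qPCR, since a carrier of a deletion spanning the site can sequence as clean wild type.

High-resolution melting is a good alternative for finding carriers, but nearby SNPs confuse it and it separates 1 bp homozygotes poorly unless you spike in wild-type DNA. The 13 bp deletion also resolves cheaply as a 100 bp product on 4% agarose. Borrowed MiSeq space is too unpredictable for four days, but is excellent for auditing saved lysates before you analyze the behavior.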